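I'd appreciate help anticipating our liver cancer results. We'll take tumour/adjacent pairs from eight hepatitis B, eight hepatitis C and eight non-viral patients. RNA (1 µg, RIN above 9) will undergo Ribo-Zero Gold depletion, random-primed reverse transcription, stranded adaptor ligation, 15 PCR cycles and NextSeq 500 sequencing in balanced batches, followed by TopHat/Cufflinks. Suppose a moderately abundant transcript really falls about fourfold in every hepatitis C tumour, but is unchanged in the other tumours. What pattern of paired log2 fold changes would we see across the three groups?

A fourfold fall gives a tumour-to-adjacent ratio of 0.25, or a log2 fold change of −2. Recovering that value depends on whether these samples suit the method. Ribosomal depletion and TopHat/Cufflinks work well on intact mammalian RNA with ribosomal sequences matching the probes and a well-annotated reference genome. One microgram of human liver RNA with a RIN above 9 meets those requirements.

One possible concern is that random priming, ligation, PCR and read assignment favour some sequences over others. However, each ratio compares the same transcript in the same patient, so these biases largely cancel. To erase the signal, a bias would have to favour that transcript about fourfold in tumour over adjacent tissue, consistently across the hepatitis C pairs. With equally intact RNA, identical cycling and balanced batches, there is no plausible source for such a difference. Fifteen cycles may add duplicates, but a moderately abundant transcript will still be represented by many independent molecules.

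Normalisation also assumes broadly comparable RNA composition. Liver strains this somewhat, because albumin and a few other transcripts take a large share of the reads and may decline in tumours. As a rough example, if their share fell from 25% to 10%, other transcripts would appear to rise 1.2-fold in simple FPKM terms, or about 0.26 log2 units. That is small beside a two-unit change, and geometric or upper-quartile normalisation removes most of it.

The eight hepatitis C pairs should therefore cluster around −2, while the eight hepatitis B and eight non-viral pairs should scatter around zero. Individual values may stray by roughly a few tenths of a log2 unit, but the hepatitis C group should stand clearly apart, with a consistent fall of about fourfold.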